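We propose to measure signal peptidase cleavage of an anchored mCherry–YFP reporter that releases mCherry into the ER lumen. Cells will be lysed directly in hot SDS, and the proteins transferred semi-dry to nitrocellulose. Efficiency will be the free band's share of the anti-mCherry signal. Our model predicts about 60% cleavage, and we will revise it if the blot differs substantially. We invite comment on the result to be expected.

Many reviewers would raise proteolysis after lysis, but going straight into hot SDS largely prevents it.

My concern is that the prediction counts molecules, while the test weighs signals from two distinct forms of the protein. Each form must pass through several handling steps before it is seen. Unequal losses along the way shift the apparent proportions, and replicates faithfully repeat the shift.

The two forms here are free mCherry and the anchored precursor. I would not be surprised by a reading near 10% even if the model is right, in which case the authors would be committed to revising it needlessly.

This expectation comes from a particular weakness of anti-mCherry blots, which can under-detect the free protein and give estimates five to nine times below those for the other fragment. Support is limited to one antibody pair and this style of transfer, and loss during transfer remains a hypothesis. The size of the error here cannot be forecast.

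I ask for two additions. The same lysates should be blotted with anti-GFP, with cleavage calculated separately for each antibody, since disagreement would expose a bias. The authors should also permeabilize the cells, including the ER membrane, and image the loss of soluble mCherry, using an uncleavable reporter to confirm that precursor stays behind. The model should be judged against these measurements, with the mCherry ratio presented as a possibly large underestimate until they confirm it.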